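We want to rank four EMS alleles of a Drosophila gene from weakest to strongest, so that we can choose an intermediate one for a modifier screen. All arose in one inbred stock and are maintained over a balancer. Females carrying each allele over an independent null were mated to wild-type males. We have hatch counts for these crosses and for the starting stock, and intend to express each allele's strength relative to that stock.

Rank the alleles from timed, staged embryos, using both parental and balancer-sister controls.

To see why, let b be the probability of early background arrest and m the probability that a surviving embryo fails through the mutation. Ignoring other losses, hatching is H = (1 − b)(1 − m). Dividing by parental hatching recovers 1 − m only if b is shared. But b may approach one half in an inbred parent and fall unevenly as lines are crossed, scrambling the ranking. Sisters mask recessive background defects, so dividing by their rate charges b to the allele.

Conditioning on passing the background arrest removes the factor 1 − b. Therefore, fix at least 150 eggs per cross, sampling at about 50 and 90 minutes, and stain with DAPI. Through cycle 8, cycle ≈ 1 + log2(nuclei); afterward, use peripheral nuclei. Locate the parental arrest yourself, since evidence for cycle 1 is limited. Fit an ordinal logistic regression on genotype and time, with and without that stage in every genotype, reporting the fractions removed.

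Once the controls agree, rank alleles by their remaining delay. Alleles acting at the excluded stage require outcrossing or rescue.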